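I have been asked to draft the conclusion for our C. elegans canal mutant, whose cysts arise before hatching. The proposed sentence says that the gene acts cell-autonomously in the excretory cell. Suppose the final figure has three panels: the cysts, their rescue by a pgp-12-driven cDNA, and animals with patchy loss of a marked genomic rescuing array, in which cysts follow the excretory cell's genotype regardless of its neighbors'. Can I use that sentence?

Keep the claim of cell autonomy. I would hesitate if it rested on the pgp-12 rescue alone, since existing reporters for that promoter are expressed in additional embryonic tissues, which could supply the rescue. But the third panel is a mosaic analysis. It ties the defect to the excretory cell's own genotype without assuming anything about promoter specificity, and the cDNA rescue agrees with it. I have no reason to request another driver. I will lead with the mosaics, cite the rescue as support, and use the sentence as proposed.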